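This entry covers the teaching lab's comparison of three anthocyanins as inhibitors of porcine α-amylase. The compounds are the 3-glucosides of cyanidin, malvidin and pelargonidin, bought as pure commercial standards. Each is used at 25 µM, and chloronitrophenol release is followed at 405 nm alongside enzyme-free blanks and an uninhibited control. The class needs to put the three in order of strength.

1. Check the pigments' source. Black carrot preparations can inflate this signal and hide inhibition, so their null results need calorimetry. These are commercial monoglucosides at low concentration, so use absorbance as usual.
2. Equilibrate them at assay pH for an hour, so that their color settles.
3. Subtract each blank's slope, which removes background drift.
4. Rank by inhibition, calculated as 1 − sample rate/control rate, since equal concentrations make the values comparable.
5. Confirm that the order holds across your replicates, because findings on anthocyanins vary between laboratories.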